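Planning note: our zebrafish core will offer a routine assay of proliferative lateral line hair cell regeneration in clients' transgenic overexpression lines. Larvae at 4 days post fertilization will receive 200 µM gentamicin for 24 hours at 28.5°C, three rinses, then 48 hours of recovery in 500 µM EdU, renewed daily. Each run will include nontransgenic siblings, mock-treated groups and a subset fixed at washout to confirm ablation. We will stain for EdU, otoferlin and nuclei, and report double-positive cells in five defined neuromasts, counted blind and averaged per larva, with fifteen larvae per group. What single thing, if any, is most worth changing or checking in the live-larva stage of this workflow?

Incomplete ablation is the first concern, but 200 µM gentamicin for 24 hours should kill most mature lateral line hair cells, and your washout subset will reveal survivors or a resistant line. Normal neuromast growth also produces labelled hair cells, which your mock groups account for. EdU at 500 µM is a reasonable immersion dose, and siblings share any general toxicity from it, as well as the effects of dwindling yolk by day seven.

The timing of the label is harder to dismiss. At this dose, many hair cells die within the first few hours of exposure, and supporting cells respond to that loss without waiting for washout. Much of the first wave of regenerative DNA synthesis occurs within about a day of injury, when your larvae are still in gentamicin with no EdU. A precursor that finishes S phase then can divide and produce two unlabelled hair cells. Continued gentamicin will not reliably remove them, because uptake depends largely on mechanotransduction, which precursors and very young hair cells lack.

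Later divisions will still give you double-positive cells, so the assay will appear to work. However, a transgene that speeds up the response could move more divisions ahead of the label and score as regenerating less, while one that delays it could score as regenerating more. Sibling controls and blind counting cannot correct a bias that depends on genotype, and an apparently empty neuromast at washout does not exclude precursors that have already replicated. Labelling earlier will add some developmental background, but identically labelled mock groups will measure it.

The main risk is therefore missing early regenerative divisions and mistaking a shift in timing for a change in capacity. I would start EdU when the gentamicin goes in and keep it present through recovery, on the same schedule in every group.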